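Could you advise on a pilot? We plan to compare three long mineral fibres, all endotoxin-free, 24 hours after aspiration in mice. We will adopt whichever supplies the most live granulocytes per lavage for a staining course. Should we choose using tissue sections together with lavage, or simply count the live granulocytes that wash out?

Endotoxin is the customary worry with granulocyte responses, but your fibres are free of it.

You are measuring only what a liquid brings out, which misleads when samples hold back different shares and the claim concerns the whole. Treated bacterial films, for instance, can retain extra dye during ethanol extraction, hiding a real increase in staining. Likewise, lavage can make the most damaging long fibre look milder, possibly because congested lung gives up few cells. Anyone ranking inflammation needs sections of unlavaged lungs as well.

That shortfall may well occur in your mice, but it cannot change your choice. You want cells in a tube, and those that stay in the lung are of no use to your course.

Take the simpler route. Lavage three times with 0.8 mL of cold saline, multiply the live cell total by the granulocyte fraction, and choose the highest yield.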